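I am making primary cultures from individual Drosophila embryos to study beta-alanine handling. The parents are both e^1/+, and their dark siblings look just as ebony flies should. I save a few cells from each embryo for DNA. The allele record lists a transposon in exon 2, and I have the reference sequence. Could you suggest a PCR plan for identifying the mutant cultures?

The usual approach is to flank the listed insertion, but e^1 can give a wild-type-sized product there, so every culture would probably score as normal. Results vary between laboratories, so test dark homozygous adults first. A normal-sized band rules out that assay.

I would switch to e^11, which has a deletion of about 500 bp. Locate it, flank both breakpoints, and confirm that known heterozygotes show two bands. A 900 bp wild-type product becomes about 400 bp. Verify the mutant by western blot, because Ebony protein is undetectable although its mRNA can be elevated.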